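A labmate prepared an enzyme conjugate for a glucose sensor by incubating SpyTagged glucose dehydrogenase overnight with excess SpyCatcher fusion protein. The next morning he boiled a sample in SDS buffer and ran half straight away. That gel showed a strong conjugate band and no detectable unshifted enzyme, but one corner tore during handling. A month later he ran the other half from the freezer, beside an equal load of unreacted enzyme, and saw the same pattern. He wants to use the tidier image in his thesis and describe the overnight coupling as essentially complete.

His description is sound, and he can use the second image.

A month in sample buffer would matter if the reaction had been incomplete when he boiled it. With free SpyCatcher and unreacted tagged protein in the same tube, coupling can apparently continue after denaturation, so a later gel may overstate the yield. Here the gel run that first morning already showed no detectable unreacted enzyme. Although excess SpyCatcher remained, it had essentially nothing left to couple to, and storage could not have raised the yield appreciably.

He should quantify the gel in the usual way. After subtracting background, he calculates 1 − U/U0, where U is the intensity at the unshifted enzyme's position and U0 is the intensity of the equally loaded unreacted enzyme. Since U is indistinguishable from background, the appropriate wording is that coupling was complete within the detection limit of the stain.

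He should keep the first image with his records and note in the legend that the pictured sample was stored frozen. There is no need to repeat the reaction.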